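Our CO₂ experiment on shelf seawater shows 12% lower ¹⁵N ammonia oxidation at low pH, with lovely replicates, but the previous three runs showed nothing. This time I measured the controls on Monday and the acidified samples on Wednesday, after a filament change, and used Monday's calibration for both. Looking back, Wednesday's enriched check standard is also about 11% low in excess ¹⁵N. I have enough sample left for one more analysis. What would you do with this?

I would treat this as a fourth run with no detectable pH effect. The check standard fell by almost the same amount as the acidified samples, and correcting for it gives 0.88/0.89, or about 99% of the control rate. The replicates would still look lovely because they all shared the same calibration error.

Before using any sample, recalculate Wednesday's data against Wednesday's standards. That correction is approximate if it rests on one enriched standard, and treatment is still confounded with day, so I would spend the remainder on one run containing both treatments:

- Get the instrument stable first. Let the filament settle, retune the source, and check for leaks, backgrounds, peak centering and linearity.
- Calibrate afresh with a natural abundance standard and at least two enriched standards spanning your samples, matched in nitrogen amount and matrix. Commit the samples only when an independent check reads within your normal tolerance, ideally 1 to 2% in excess ¹⁵N.
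- Prepare controls and acidified samples in one batch and run them in random order, with blanks and any time zero samples.
- Run the enriched check at the start, at the end and every six to eight samples, so you can correct for drift.

If only acidified material remains, run it with the same standards you used on Monday to link the two days. If volume is tight, favor the endpoints of independent bottles over repeat injections.

Should the difference disappear, as I expect, report all four experiments with a combined effect and confidence interval. That is a useful result, since acidification often lowers ammonia oxidation elsewhere, and your interval shows how large a decline you can exclude.

If the 12% survives, report it as an apparent decrease alongside the three null runs and repeat with a fresh collection. When rates are calculated from the initial label fraction, faster regeneration of unlabeled ammonium at low pH could mimic inhibition of that size. In the repeat, track the ammonium's ¹⁵N fraction in each treatment and use its time average. Alternatively, if oxidation is fast enough to dilute a nitrite label measurably, check the effect in parallel bottles with ¹⁵N nitrite.

Also check anything else measured on the old calibration since the filament change, because it may carry the same bias.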